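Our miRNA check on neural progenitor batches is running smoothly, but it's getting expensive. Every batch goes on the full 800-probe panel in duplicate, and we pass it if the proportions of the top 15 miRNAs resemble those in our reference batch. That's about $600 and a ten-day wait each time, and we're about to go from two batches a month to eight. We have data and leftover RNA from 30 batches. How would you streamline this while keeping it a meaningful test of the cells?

I'd switch to an in-house RT-qPCR panel of about ten miRNAs, which should give next-day results for roughly $100 a batch. Choose them to detect failure, because your top 15 can look normal despite a small population of unwanted cells.

1. Cover progenitor identity (miR-9, miR-92b), maturation (miR-124, let-7), residual pluripotency (miR-302a, miR-367) and mesenchymal drift (miR-143, miR-199a). Add two or three normalizers that are stable across your 30 batches. Keep miR-124 even if your old counts show none, since the nCounter human v1 kit can miss it when it's abundant. Your version may be fine, so compare its counts with qPCR on the leftover RNA.

2. Run the leftover RNA, set limits on 20 batches, and test them on the other ten. Start around three standard deviations from the mean ΔCq of batches that differentiated well, and set these from qPCR because nCounter proportions won't transfer.

3. Confirm that bad samples fail, using any failed batches, overdifferentiated cultures, and progenitors spiked with 1, 5 and 10 percent pluripotent cells.

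4. Run duplicate wells with an aliquoted reference RNA pool on every plate, harvesting at a consistent day and density.

5. Keep the full panel for borderline results, protocol changes and every tenth batch.

Meanwhile, drop the duplicate lane if your past pairs agree, which should roughly halve the cost. If you mainly need to know what fraction of cells are progenitors, flow cytometry for PAX6, SOX1 and OCT4 is the better test.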